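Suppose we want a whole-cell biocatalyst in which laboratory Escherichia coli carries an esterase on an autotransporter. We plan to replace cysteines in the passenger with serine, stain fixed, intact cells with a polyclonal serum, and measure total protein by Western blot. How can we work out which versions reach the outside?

Write background-corrected fluorescence as F = kTEA, where k is a constant, T is total passenger, E is the fraction outside and A is its accessibility to the serum. The Western supplies T, so F/T measures only the product EA.

Solving for E requires A to be unchanged by mutation. For Shigella flexneri IcsA, that assumption fails with one polyclonal at least: serine at either paired cysteine abolishes fixed-cell staining despite export and normal blots. We don't know A for our esterase, so we need a measurement without it.

Protease supplies one. Incubate intact variant and parent at 10^9 cells/mL in PBS at 37°C, with and without 20 µg/mL proteinase K. Add an equal volume of SDS sample buffer, heat straight away at 100°C for 15 minutes, and blot. Choose a digestion that removes parental passenger but spares a protease-sensitive periplasmic protein in both strains. If all exposed passenger is cut, E ≈ 1 − (treated band/untreated band).

Confirm with triple FLAG near the passenger's C terminus, staining fixed, unpermeabilized cells. Keep every version that is digested like the parent and stains for FLAG, whatever its F.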